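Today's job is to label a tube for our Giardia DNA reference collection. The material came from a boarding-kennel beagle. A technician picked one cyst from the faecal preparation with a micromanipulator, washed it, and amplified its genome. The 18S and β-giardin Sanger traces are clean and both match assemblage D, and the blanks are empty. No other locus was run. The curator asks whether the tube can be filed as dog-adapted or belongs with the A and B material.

My first thought is whether two matching loci are enough. They would fall short if this were DNA from whole faeces and I had to exclude a zoonotic co-infection. Such an extract pools many cysts, possibly of several assemblages, and each PCR may amplify its favourite. Since 18S and β-giardin both often miss B, I would write "undetermined" until an assay able to reveal it, such as a suitable glutamate dehydrogenase PCR, had worked.

This tube, however, came from one washed cyst. There was no pool of cysts from different infections for the primers to choose among. I only need to identify what was picked, and two concordant loci are sufficient for that. I will do the ordinary identification.

1. I will match the tube number to the picking record and the sequence files, so that the label goes on the right material.
2. I will trim the poor ends of the reads and look over the base calls at the positions that separate the assemblages.
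3. I will align both sequences with established references and save the alignments supporting the D assignment, along with the reference accession numbers.
4. I will attach the blank results to the record. Stray DNA matters when starting from so little material, and the empty blanks and agreement between genes give me no reason to suspect it.
5. I will enter the tube as "Assemblage D, single cyst, typed at 18S and β-giardin" and put it with the dog-adapted material.

I see no need to order another locus or hold the entry open. The label describes this cyst's DNA, and whatever else the beagle may have been shedding is a separate question that the curator has not asked. I can tell her this afternoon to file it as D.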